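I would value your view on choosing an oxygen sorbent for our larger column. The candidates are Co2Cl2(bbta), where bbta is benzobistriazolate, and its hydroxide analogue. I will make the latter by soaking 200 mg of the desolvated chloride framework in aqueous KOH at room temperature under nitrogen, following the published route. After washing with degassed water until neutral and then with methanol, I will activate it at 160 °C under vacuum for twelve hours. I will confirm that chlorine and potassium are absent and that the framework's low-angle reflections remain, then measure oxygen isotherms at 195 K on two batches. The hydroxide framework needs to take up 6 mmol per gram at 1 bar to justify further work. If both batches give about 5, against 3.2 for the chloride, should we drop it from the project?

Your threshold is close to what the cobalt sites can supply. The hydroxide framework weighs about 310 grams per mole with two cobalts, so one oxygen molecule per metal gives roughly 6.5 mmol per gram. An uptake of 5 could be the compound's real limit under these conditions, but it is also what you would get from a material capable of 6 if a sixth of the powder were inactive.

Incomplete exchange and trapped potassium salts would be excluded by your elemental checks. Residual solvent could block sites, although methanol washing and twelve hours under vacuum at 160 °C make that less likely. Working under nitrogen with degassed water limits premature oxidation. Agreement between two batches argues against an accident, but it would not expose damage that the procedure causes every time.

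The KOH soak could cause such damage, although some laboratories find it and others do not. Strong aqueous base can dissolve some linker and leave poorly crystalline cobalt hydroxide or oxide, or collapse part of the framework. That residue would survive washing, contain neither chlorine nor potassium, and contribute little to the diffraction pattern. The intact crystals would still give your low-angle reflections. Yet you would divide the oxygen uptake by the mass of the whole powder, and so blame the framework for a shortcoming of its preparation. Beating the chloride's 3.2 does not exclude this, since stronger binding could easily outweigh some dead mass.

Porosity would help you tell these cases apart. The two frameworks share a structure and the hydroxide is about a tenth lighter, so an intact sample should have a similar or somewhat larger pore volume per gram. A shortfall of around a sixth from that expectation would be enough to account for your missing capacity.

I cannot tell you that clean material will reach 6, but I would not drop it yet. Measure nitrogen isotherms at 77 K on both batches and the parent chloride. If the pore volume is low, try a gentler exchange, and if it is all there, drop the candidate.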